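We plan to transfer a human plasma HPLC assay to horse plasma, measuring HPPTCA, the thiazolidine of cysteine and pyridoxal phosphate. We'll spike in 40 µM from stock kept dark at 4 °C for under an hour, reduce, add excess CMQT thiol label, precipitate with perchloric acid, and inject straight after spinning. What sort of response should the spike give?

Most people would worry about stock decay, but yours is well within its four-hour allowance in the cold and dark. I'd look instead at the active reagent remaining in the finished extract. Until a mixture has stabilised, its original components keep giving way to products, and timing decides what you see. Thawed brain, for instance, digests itself during a long, warm staining bath, leaving fewer neurons to be seen.

Your extract is the bath, but its continuing reaction should create signal. I suspect that you'll see a tiny peak, and might wrongly blame poor recovery from horse plasma.

In human plasma, remaining CMQT labels HPPTCA only gradually after acidification, probably through ring opening. The peak increases for about five hours at room temperature and persists for at least 48, while cysteine changes little. Those timings need checking in horses. Keep one acidified preparation on the bench, without neutralising it or removing CMQT, and inject clarified portions hourly and the next day. It should rise and flatten. Give all samples and calibrators the hold needed to reach that level.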